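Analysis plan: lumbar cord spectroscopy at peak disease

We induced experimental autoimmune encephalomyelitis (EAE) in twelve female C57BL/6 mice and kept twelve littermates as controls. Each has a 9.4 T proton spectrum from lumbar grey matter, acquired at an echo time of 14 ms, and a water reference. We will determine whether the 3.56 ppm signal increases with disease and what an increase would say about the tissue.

In mouse lumbar grey matter, glycine appears to dominate this signal, overlapping myo-inositol too closely for integration to separate them. We will therefore include both in a sequence-matched basis from the start, since omitting glycine risks inflating myo-inositol. Fits will extend to 4.2 ppm, and we will accept Cramér-Rao bounds up to about 15%. If myo-inositol mostly fails, its change will be reported as undetermined. A larger peak will be read as probably glycine, with myo-inositol credited only if its other resonances also rise. Any claim of gliosis will require separate evidence from staining.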